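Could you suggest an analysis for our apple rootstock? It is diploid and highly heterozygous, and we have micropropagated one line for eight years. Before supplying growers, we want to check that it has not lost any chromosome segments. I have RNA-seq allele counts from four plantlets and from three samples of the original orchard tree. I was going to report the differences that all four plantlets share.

Use that rule only for point markers. Your shoots may now carry different deletions or be chimeric, so one unaffected plantlet could hide a loss present in most of your stock. Take sites heterozygous in every orchard sample and plot allele fractions along the chromosomes, one plantlet at a time. Flag consecutive genes showing complete or partial allele loss, even in a single plantlet. Then test those regions in DNA from several dozen plants, sampling roots, stems and leaves, with the tree as control. Measure copy number before reporting a deletion.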